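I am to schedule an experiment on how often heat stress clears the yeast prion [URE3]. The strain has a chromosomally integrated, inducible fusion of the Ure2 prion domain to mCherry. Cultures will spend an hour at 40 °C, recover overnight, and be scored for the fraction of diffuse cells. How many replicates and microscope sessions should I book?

Most people would worry about uneven plasmid copy number, but this reporter is integrated. What concerns me is that the calculation treats all the light as coming from intact protein. A signal that persists away from its source gets credited to the wrong thing. When secreting cells are loaded into tiny capture particles, for instance, antibody strays between them and non-secretors score positive.

If my fusion sheds fluorescent pieces, I would credit them to soluble Ure2 and overcount cured cells. Replicates would only make that wrong figure more precise, and the inflated baseline would spoil my sample-size estimate.

I don't know that Ure2 fusions do this. But diffuse Sup35NM-mCherry is not enough to call yeast [psi-], because known [PSI+] strains mostly look diffuse, probably from cleavage products that stay soluble and bright. Sup35NM-GFP or Sup35NM-TagRFP-T is needed there. I'll therefore book one pilot session, comparing GFP and mCherry versions in verified [URE3] and prion-free cells. Only a construct that reveals existing aggregates in the positive goes forward. I'll set replicate numbers from its culture-to-culture variation, and reserve room for both controls in every session.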